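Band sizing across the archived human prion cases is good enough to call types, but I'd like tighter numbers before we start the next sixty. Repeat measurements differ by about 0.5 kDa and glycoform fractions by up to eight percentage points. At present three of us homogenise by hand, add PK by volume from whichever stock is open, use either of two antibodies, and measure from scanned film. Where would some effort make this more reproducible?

I'd replace the film and settle on one antibody first. Film saturates easily and antibodies weight glycoforms differently, so these probably explain most of the eight points. Use 3F4 with a cooled camera or near-infrared scanner, establish the linear range with a twofold dilution series, and fix one background subtraction rule. If film is your only option, put that series on every blot and measure only within it.

The 0.5 kDa spread is fairly ordinary for SDS-PAGE. To tighten it, use one long gel format with fixed running conditions, avoid the outer lanes, and flank samples with type 1 and type 2 references. Measure peak positions relative to those references, since prestained ladders size poorly, and match loading by PrP signal, since heavy bands broaden.

Next, make single-use aliquots from one PK lot and dose by activity units at matched total protein. Fix the time, temperature and buffer pH, because pH shifts cleavage. Weighed grey matter at 10% and a shared homogenising routine should suffice, with a sealed bead mill worthwhile only if operators still differ.

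Before starting, have all three of you process the same three cases on two days, and independently measure one image. That separates bench variation from analysis variation. Then run the sixty in duplicate on separate gels, and aliquot enough reference homogenate now to last the whole series.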